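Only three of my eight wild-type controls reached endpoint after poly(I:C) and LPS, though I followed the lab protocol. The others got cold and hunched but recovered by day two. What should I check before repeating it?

Most likely your LPS challenge was near the threshold for these mice. Cold, hunched animals received something active, and the dose response is steep enough that a small loss of potency turns endpoints into recoveries. Compare the serotype, purity grade, lot and diluent with the last successful run, then recheck the dilution against actual body weights. LPS aggregates and sticks to plastic, so use a fresh aliquot and vortex it thoroughly.

Weak priming is next. Check that the poly(I:C) was the same molecular weight form, was heated and annealed as the supplier directs, and had not been repeatedly thawed. A common schedule is 10 mg/kg intraperitoneally about six to seven hours before LPS, so compare your actual times with those of whoever last ran it successfully.

Then consider the mice and handling. Sex, age, supplier and room temperature all shift sensitivity, and heat pads or fluids can change who crosses a temperature cutoff. Confirm the background too, since 129-derived lines can carry defective Casp11. Misplaced injections could explain one or two survivors, but probably not five. Have a colleague watch your technique and check that you score endpoints alike.

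Your records are the quickest way to narrow this down. Survivors clustered by cage, sex or injection order suggest animals or delivery, while similar early cooling in all eight fits a borderline challenge. If priming remains in doubt, blot spleen for caspase-11 about six hours after poly(I:C) or saline, using two or three mice each.

Before repeating the full experiment, pilot fresh reagents at the current LPS dose and twice that dose in three or four wild types each, within your approval, and reserve the lot that works. If you are testing a caspase-11 inhibitor, check that the dose also brings primed Tlr4 knockouts to endpoint (roughly 25 mg/kg in PBS, though colonies may differ), since protection at lower doses could just reflect TLR4 blockade. If the response stays partial, use temperature curves and plasma IL-1β as your main readouts. Keep this run in the record, but don't interpret knockout survival or drug protection against it alone, and don't reuse the survivors, as prior LPS exposure alters their response.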